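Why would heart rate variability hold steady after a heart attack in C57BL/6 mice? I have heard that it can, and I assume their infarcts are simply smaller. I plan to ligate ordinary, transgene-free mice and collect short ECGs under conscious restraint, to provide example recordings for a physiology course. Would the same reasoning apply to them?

Start with the recording, which yields N intervals between beats. SDRR is their standard deviation, and RMSSD = √[Σ(RRᵢ₊₁ − RRᵢ)²/(N − 1)]. Autonomic input helps set both, and partly explains why restrained C57BL/6 × 129/Sv hybrids start three to four times higher than C57BL/6.

An infarct's effect is measured from that starting level. In MerCreMer mice, hybrids drop roughly 60–80% below unoperated controls, while C57BL/6 hardly moves. Infarct sizes are similar, so your explanation does not fit. The cause is unsettled: strong sympathetic and weak vagal drive may hide the change in C57BL/6, or hybrids, which dilate more and die more often, may just be sicker.

Transgene-free mice share the baseline gap, but a high start does not guarantee a fall, and labs' results differ. It follows that you should choose by the response itself. On day 7, calculate 1 − (infarcted mean/sham mean) for each index in your C57BL/6 mice. If it is clearly positive, make your course recordings in them. Otherwise, given confirmed infarcts and enough animals, pilot F1 hybrids with shams, ligating two to 2.5 per survivor needed.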